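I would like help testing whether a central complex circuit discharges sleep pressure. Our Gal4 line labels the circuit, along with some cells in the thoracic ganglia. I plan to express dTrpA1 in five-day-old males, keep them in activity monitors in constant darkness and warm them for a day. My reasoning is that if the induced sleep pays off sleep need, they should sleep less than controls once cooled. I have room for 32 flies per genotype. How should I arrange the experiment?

Most people would compare these males with driver-only and effector-only controls and call any later sleep loss negative rebound. Those controls cannot tell you which of the activated cells caused it.

For at least one driver expressed in brain and ventral nerve cord, males in constant darkness gain sleep during activation and lose it afterward, yet the two changes depend on different cells. Adding tsh-Gal80, which suppresses cord expression, leaves strong sleep induction and eliminates the drop. Your line needs that test.

1. Generate Gal4 plus dTrpA1 males with and without tsh-Gal80. Give each version its own parental controls, and run them all together.
2. Image a GFP reporter in brain and cord, with and without Gal80, at identical confocal settings. Confirm that the cord signal is suppressed and your circuit remains labelled.
3. Record a baseline day at 22°C, 24 hours at 29°C and a recovery day at 22°C. Count inactivity of five minutes or longer as sleep.
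4. Subtract each fly's baseline sleep from its activation sleep and, separately, from its recovery sleep. Subtract the corresponding parental changes to obtain an effect for each phase.
5. Compare the effects with and without Gal80 directly, with confidence intervals. Significance in one group and not the other does not establish a difference.
6. Look at activation first. Interpret recovery only if induction is comparable, since shorter or shallower sleep could itself reduce a real rebound.

If the drop is unchanged despite confirmed suppression, it does not need cord expression. Homeostasis is then still a candidate, and you should take the circuit forward for further tests. If the drop shrinks or disappears, report a contribution from tsh-Gal80-sensitive cells and leave it out of your argument that the circuit discharges sleep pressure.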